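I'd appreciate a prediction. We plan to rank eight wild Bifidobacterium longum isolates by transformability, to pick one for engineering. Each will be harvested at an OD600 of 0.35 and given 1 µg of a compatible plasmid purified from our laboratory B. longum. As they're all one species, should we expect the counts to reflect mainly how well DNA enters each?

You would be giving eight different defence systems DNA that bears a ninth strain's signature. Identical material isn't a neutral test when each recipient responds differently to its history: a mark can shield DNA in one cell and expose it in another.

Your laboratory strain's methylation may suit some isolates and handicap others, probably by attracting nucleases that cut methylated DNA. So the counts will mix entry with survival, and you could discard a good candidate.

A shared species name doesn't guarantee even partial protection, and such plasmid can do worse than unmethylated DNA, although how commonly is unsettled. With no verified match to these isolates, purify the plasmid from dam⁻ dcm⁻ E. coli and test each in triplicate, with no-DNA controls. Ordinary restriction will still affect the ranking, but you will have removed any penalty contributed by the donor.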